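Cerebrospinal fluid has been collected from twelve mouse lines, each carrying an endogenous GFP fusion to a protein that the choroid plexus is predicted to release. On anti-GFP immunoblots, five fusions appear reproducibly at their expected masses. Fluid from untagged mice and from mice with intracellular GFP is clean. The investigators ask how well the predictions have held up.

Follow a protein that really circulates in this fluid. To give a band, it must be secreted despite its tag, retain that tag through processing, and stand out from background. Call the probability of clearing all three hurdles s. With T true candidates, the expected number of bands is T × s. Five bands could therefore reflect five true proteins at perfect sensitivity, or twelve at about 40%, which is plausible for such blots.

Separating these explanations requires proteins whose presence is already established. Process at least five alongside the candidates, with comparable tags and a similar spread of abundance, size and processing. A single abundant control cannot represent that spread.

Scoring by the same rule and retaining every failure, k detections among n controls give s = k/n and a miss rate of 1 − s. The 95% Wilson limits on s are [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84).

Now compare five with 12 × s. Agreement fits good predictions without confirming any unseen protein. A large shortfall suggests wrong predictions or easier controls. Transcript counts cannot replace s, because they say nothing about the first two hurdles.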